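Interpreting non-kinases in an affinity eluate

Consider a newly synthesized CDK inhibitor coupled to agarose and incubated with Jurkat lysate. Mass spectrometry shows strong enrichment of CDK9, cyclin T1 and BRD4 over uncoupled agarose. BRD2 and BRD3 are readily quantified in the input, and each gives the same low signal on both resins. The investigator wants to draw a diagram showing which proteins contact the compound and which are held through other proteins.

A known interaction is a reasonable basis for assigning a non-kinase, provided the rest of the data fit. Bromodomain proteins need one check first. Various kinase inhibitor matrices, including VI16743, enrich BRD2, BRD3 and BRD4 together. With that pattern, all three should be considered putative direct binders even if CDK9 is present, because kinase inhibitors can occupy acetyl-lysine pockets.

In this example, BRD2 and BRD3 were available and measurable, yet the compound did not enrich them. The only family member recovered is the one whose C-terminal motif recruits CDK9-cyclin T, and both of those partners came with it. The ordinary interpretation therefore applies.

Draw CDK9 in contact with the inhibitor, with cyclin T1 and BRD4 attached through the kinase complex, and describe BRD4 as probably captured indirectly. If the assignment needs confirmation, add increasing concentrations of a selective CDK9 inhibitor to the lysate and check that BRD4 and CDK9 leave the resin along matching curves. The free form of the immobilized compound is less informative, since it removes targets and their partners alike.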